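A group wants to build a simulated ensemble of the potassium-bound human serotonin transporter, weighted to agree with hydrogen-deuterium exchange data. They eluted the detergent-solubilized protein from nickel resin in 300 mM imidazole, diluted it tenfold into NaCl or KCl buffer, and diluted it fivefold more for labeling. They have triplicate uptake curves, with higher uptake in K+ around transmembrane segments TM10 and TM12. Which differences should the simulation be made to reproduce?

The natural first move is to subtract Na+ uptake from K+ uptake and fit whatever is significant. To see what that subtraction contains, consider how each measurement arises.

For one peptide at one labeling time, let D be uptake without imidazole and I be the change that imidazole causes. Then:

Observed uptake in Na+ = D(Na+) + I(Na+)

Observed uptake in K+ = D(K+) + I(K+)

Observed ΔD = [D(K+) − D(Na+)] + [I(K+) − I(Na+)]

The simulation needs the first bracket. The second is a bias, which vanishes only if both states respond equally. Equal concentrations do not guarantee that, and every replicate shares the error. In this transporter, imidazole can raise TM10 and TM12/C-terminal helix uptake in K+ while doing little in Na+, so a sodium-only control can pass while the bias remains.

Four unknowns require four conditions.

1. Divide the eluate concentration by the cumulative dilution. Imidazole is 30 mM during equilibration and 6 mM during labeling. Calculate sodium carryover likewise.
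2. Dialyze protein into each ion buffer, holding detergent and lipids constant, and confirm ligand binding.
3. Label each preparation with and without imidazole restored to those concentrations at matched pH.
4. For every peptide and time, calculate bias = ΔD(with) − ΔD(without). Variances of independent means add, so its standard error is √Σ(s²/n) over the four conditions, where s is the standard deviation of n replicates.
5. Judge differences against replicate error, preferably at consecutive times.
6. Fit only the ΔD that persists without imidazole. A difference that disappears on removal and returns on add-back depends on the additive, and fitting it would build that dependence into the potassium model.

The evidence for this behavior covers one protein in detergent and supplies no correction factor, so the second bracket has to be measured.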